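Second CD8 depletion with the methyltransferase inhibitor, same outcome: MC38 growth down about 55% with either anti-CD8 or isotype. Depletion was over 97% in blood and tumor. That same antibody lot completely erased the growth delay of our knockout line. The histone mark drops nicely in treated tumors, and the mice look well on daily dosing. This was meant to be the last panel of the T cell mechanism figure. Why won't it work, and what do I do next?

The depletion worked, and your knockout control shows it. The inhibitor's effect in MC38 is largely CD8 independent at this dose, so I wouldn't run it a third time. A drug can match a knockout's growth delay by a different mechanism. These are the explanations I'd consider, likeliest first:

1. The drug slows tumor cells directly, through a paralog, another target, or acute inhibition that the knockout has adapted to. Loss of the mark shows engagement, but not that it causes the growth delay. Compare parental and knockout dose responses over 7 to 10 days, since epigenetic effects are slow. If growth inhibition needs more drug than mark loss does, lower the dose.
2. It acts on host cells, such as NK cells, myeloid cells or vessels, which your knockout leaves untouched. It may even suppress the T cell response you expected, in mice that look well. That varies by compound and model, so count CD45+ cells and subsets per milligram in undepleted tumors after about five days of drug or vehicle. If counts fall, check blood, spleen and treated knockout tumors. If an innate population looks responsible, deplete it, for example with anti-NK1.1 or anti-CSF1R.
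3. It doesn't reproduce the knockout's immune effect, which may require losing the whole protein or losing activity before implantation. Test these with wild-type versus catalytically dead rescue, and by pretreating cells and dosing from day zero.

The most informative next experiment is vehicle versus drug on parental and knockout tumors, with 8 to 10 mice per group. Deplete CD8 cells throughout so the knockouts grow well, and start dosing at matched sizes. If the drug still slows knockout tumors, it acts through the host or another target. If it doesn't, that points to acute inhibition of the tumor's enzyme, without excluding immune suppression.

Meanwhile, stain your existing tumors for CD45, Ki67 and cleaved caspase-3. If the answer remains unclear, try a structurally unrelated inhibitor to test specificity, or NSG mice, where retained efficacy would exclude a need for T, B and NK cells.

For the figure, end with the knockout depletion and restrict the CD8 claim to genetic loss. Report the inhibitor result alongside it as a reproducible difference between the two interventions.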